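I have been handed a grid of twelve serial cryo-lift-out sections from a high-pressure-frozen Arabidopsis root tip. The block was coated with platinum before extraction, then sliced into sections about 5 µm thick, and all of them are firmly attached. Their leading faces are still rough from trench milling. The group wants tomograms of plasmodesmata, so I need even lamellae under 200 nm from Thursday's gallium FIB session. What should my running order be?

My instinct is to polish the faces gently and coat them. But slicing exposed new tops, which the block's platinum never covered. A beam entering a bare top probably carves its irregularities into the face, even at low current. The coating then has gaps, which seed thickness streaks called curtains. So the tops must be capped before I polish anything.

1. I will set the grid perpendicular to the gas injector and deposit organometallic platinum for about 20 seconds.
2. With the grid perpendicular to the beam, I will polish each face through that cap, using a cleaning cross-section at 30 kV, 1 nA and about 4 µm depth.
3. If the faces look smooth, I will coat them for about 60 seconds at the 10° milling angle.
4. I will thin stepwise at falling currents, finishing at 150–200 nm with 50 pA and 0.4–0.8° overtilt.

Support for this is qualitative and other labs' results are mixed, so I will check a spare section by cryo-TEM for an unbroken platinum band and few streaks.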